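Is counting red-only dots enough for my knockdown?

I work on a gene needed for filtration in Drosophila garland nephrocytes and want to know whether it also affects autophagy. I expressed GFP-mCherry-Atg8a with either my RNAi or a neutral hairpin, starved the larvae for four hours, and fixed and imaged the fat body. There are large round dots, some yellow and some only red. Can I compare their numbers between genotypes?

The tissue in your images is fat body, where this reporter labels large, countable vesicles, so yes, the standard analysis applies.

Counting becomes misleading when the imaged cells are garland nephrocytes. They apparently break down the reporter so fast that clear puncta are lacking and mCherry is erratic. There, one measures whole-cell GFP against controls and interprets dimming as increased autophagy, although labs report mixed results and you would need to verify the direction with Tor and Atg5 RNAi. Your gene's role in nephrocytes does not bring that difficulty into fat body.

Apply the same acquisition settings and detection thresholds to both genotypes. Count yellow puncta as autophagosomes that have not yet acidified, and red-only puncta as autolysosomes, in which GFP has been quenched. Normalise to cell area, average within each larva, and use larvae as your replicates.

Fewer red-only puncta after starvation would suggest reduced flux. Include starved Atg5 RNAi larvae, which should lose most of the dots, to confirm that what you count depends on autophagy.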